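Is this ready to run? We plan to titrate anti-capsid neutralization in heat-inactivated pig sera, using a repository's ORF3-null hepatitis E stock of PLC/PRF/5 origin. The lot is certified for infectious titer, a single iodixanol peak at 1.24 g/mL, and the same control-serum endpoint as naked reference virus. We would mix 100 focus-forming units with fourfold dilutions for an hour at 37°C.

Best answer: People often ask about complement, but your heat inactivation covers that.

The less obvious question is whether the antibodies can get at the surface they recognise, since a protected target makes an active reagent seem feeble. That would take an envelope around your particles. Raw PLC/PRF/5 supernatant does contain enveloped virus even when ORF3 is missing, and positive sera look negative against it unless it is stripped with deoxycholate.

Your lot, though, already bands at the density of bare capsids and is just as neutralizable as naked virus. Together, those properties establish the exposure that the genotype alone could not.

Use it as supplied. Include your normal positive, negative and no-serum wells, count the foci, and report the reciprocal dilution that halves the count.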